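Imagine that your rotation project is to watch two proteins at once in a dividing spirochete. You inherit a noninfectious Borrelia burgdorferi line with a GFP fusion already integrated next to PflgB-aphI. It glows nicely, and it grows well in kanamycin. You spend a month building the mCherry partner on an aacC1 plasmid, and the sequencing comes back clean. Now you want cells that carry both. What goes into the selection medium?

Most people look up each standard dose and combine them, giving 200 µg/mL kanamycin and 40 µg/mL gentamicin. Unfortunately, your starting line may already grow in that. Its kanamycin cassette can push the concentration of gentamicin needed to stop growth from around 20 to around 80 µg/mL. Perhaps the enzyme acts weakly on gentamicin, although that explanation is untested.

So leave the kanamycin alone, and take gentamicin to 80 or higher. You have room, because aacC1 protects cells at several times that dose.

And here is the habit I want you to keep: test the very line you will transform, before you transform it. Put it through doubling gentamicin concentrations in duplicate, beside unmarked cells and cells with aacC1. Look for swimmers after at least four days, and for yellowing several days later. The lowest dose with neither is your line's inhibitory concentration, and you must not select below it. Doubling it, say to 160, is a sensible though unvalidated allowance for a larger inoculum and longer incubation. Finally, carry a matched no-DNA control to the end, and check your clones by PCR.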